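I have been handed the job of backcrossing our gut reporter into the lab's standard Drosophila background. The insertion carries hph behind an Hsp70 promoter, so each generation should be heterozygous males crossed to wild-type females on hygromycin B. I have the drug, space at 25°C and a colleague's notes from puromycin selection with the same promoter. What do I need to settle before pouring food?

I cannot assume those notes transfer. Hsp70 leakiness can cover puromycin while leaving hygromycin carriers to die, and cutting the dose invites escapers. I will plan on 30 minutes at 37°C, starting 24 hours after setup and repeating on days 3, 5 and 7.

That requirement rests on one insertion, and mine could express more strongly. So I will titrate the drug on my cross and on non-carriers, heated and unheated. I want the lowest dose leaving no non-carriers and roughly 50% of the cross's yield on vehicle with matching heat treatment.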